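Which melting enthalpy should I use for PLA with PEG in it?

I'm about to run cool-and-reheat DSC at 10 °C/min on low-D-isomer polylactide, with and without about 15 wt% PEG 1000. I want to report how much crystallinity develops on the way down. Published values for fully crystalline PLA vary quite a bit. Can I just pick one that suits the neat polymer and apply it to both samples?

No, because neat PLA cools to α′ and your blend cools to α. The blend's peak below 100 °C and exotherm before melting make it look like α′, but that reading adds roughly 30% to its crystallinity, in relative terms.

Decide the form separately for each scan direction. X-ray a cooled sample before reheating, alongside neat PLA crystallized at 85 °C (α′) and 140 °C (α).

Integrate from the melt to T (°C), per gram of PLA. With those forms confirmed, divide by 20.9 + 0.74T − 0.0011T² J/g for your control and 45.7 + 0.74T − 0.0011T² J/g for your blend.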